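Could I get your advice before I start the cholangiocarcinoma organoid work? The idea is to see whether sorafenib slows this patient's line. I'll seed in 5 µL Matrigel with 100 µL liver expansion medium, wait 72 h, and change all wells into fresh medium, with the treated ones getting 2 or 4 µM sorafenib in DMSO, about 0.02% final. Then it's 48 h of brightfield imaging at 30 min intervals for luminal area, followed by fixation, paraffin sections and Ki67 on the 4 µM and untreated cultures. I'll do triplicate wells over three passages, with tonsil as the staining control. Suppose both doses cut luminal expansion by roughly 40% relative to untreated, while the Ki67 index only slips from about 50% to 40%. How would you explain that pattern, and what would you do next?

If your conclusion proved wrong despite good tonsil staining and healthy untreated wells, I would look for something those controls miss. One candidate is DMSO, which only the treated wells receive and which could give equal effects at both doses. However, 0.02% is well below the roughly 0.5 to 1% at which growth commonly suffers, so a 40% reduction from solvent is very unlikely.

The other is treating lumen size and Ki67 as equivalent measures. Ki67 shows which cells are cycling, not how fast, and it can linger after they stop. Your fall from 50% to 40% is already a fifth of the cycling pool, and a cycle roughly a third longer would bring cell production down by about 40%. Reduced fluid secretion or some cell death could also contribute, but neither is needed to reconcile the numbers.

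I would read this as sorafenib slowing the line, most likely through partial cytostasis, with the response near a plateau by 2 µM. Go ahead, adding matched DMSO to the controls since it costs nothing. Next, use an EdU pulse and nuclei counts per organoid to confirm slower division, stain spare sections for cleaved caspase-3, and extend the doses down to about 0.25 µM.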